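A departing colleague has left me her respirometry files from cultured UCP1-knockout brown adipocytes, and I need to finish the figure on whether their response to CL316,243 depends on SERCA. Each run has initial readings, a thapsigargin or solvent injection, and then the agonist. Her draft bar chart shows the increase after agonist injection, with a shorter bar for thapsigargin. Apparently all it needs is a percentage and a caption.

A shorter bar could mean a lower finish or a higher start. Thapsigargin can raise resting respiration by itself, so I need the raw traces before writing "inhibited."

I'll extract three rates per well: before the drug, just before the agonist, and at the peak. Then I'll redraw the bars as peak minus pre-drug rate. My percentage is 100 × (1 − mean thapsigargin rise / mean solvent rise).

If the bars now match, her difference came from the raised baseline, and the caption will say that dependence wasn't shown. If the thapsigargin bar remains shorter, I'll exclude toxicity before suggesting SERCA.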